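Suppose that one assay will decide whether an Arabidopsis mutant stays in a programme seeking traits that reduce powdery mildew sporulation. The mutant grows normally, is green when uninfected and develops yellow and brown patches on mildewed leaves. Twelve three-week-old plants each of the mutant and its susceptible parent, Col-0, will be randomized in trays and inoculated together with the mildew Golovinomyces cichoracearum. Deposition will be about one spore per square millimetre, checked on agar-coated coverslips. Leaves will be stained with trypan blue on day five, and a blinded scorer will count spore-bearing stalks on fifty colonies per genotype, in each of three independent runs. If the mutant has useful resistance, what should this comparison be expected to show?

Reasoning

The scorer will count stalks on young, well-separated colonies, whereas the programme cares about how many spores an infected plant eventually releases. Those agree only if resistance is already operating on day five at this dose.

The counting itself looks sound. Randomization, shared inoculation and blinding deal with uneven deposition and scorer bias. Colonies on one plant are not independent, but twelve plants and three runs should reveal a large difference. Scoring established colonies would miss resistance to entry, although patches on visibly mildewed leaves suggest that the fungus gets in and the plant responds afterwards.

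That timing deserves more thought. A plant that stays green until infected and then turns yellow and brown may be mounting induced cell death. Powdery mildew needs living cells, so this could cut sporulation sharply, but only once the tissue feeding it starts to fail. Stalks are just beginning to form around days four and five, so the first ones could appear on schedule even if later production collapses.

Dose could compound this. At one spore per square millimetre, young colonies start about a millimetre apart and each feeds from few epidermal cells. If the patches depend on defence signals accumulating across many infected cells, sparse inoculation would delay or prevent them. We would then be measuring the mutant before its distinctive response had begun. The patches might instead be damage that gives no protection, but equal early counts could not separate those possibilities.

Even with useful resistance, then, we should expect that this comparison may well show stalk counts close to those of Col-0. We cannot be sure without knowing when the patches arise, but a false negative seems at least as likely as a clear reduction. The deciding assay should use a heavy, even inoculum and measure spores per leaf area at about eight to ten days, with a check that the patches have developed. A null result on day five should not remove the mutant.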